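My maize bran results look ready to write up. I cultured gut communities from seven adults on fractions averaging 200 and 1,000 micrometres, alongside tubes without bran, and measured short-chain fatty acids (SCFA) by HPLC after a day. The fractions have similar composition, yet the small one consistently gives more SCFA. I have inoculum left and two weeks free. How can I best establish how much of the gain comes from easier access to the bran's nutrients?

A quick write-up would credit the entire gain to nutrition, when some could come simply from having finer solids in the tube. Even glass beads can lift SCFA modestly, with fine beads ahead of coarse and coarse ahead of none. That order can survive 24 hours in 5% glucose, so do not count on abundant sugar or acidification to erase it.

Spend your two weeks measuring this contribution. First, repeat the bran comparison with 20 mg in 2 mL of minimal medium containing 0.05% glucose, keeping the bran-free control. Alongside it, prepare washed 200 and 1,000 micrometre beads at 0, 20, 50, 200 and 500 mg per tube.

Above all, supply the bead tubes and their particle-free controls with identical fermentable carbon. Beads in nearly sugar-free medium would give a falsely reassuring negative, because there would be little to ferment. Use 5% glucose, plus a second concentration chosen to yield about as much SCFA as bran does.

Inoculate everything at 1% from overnight cultures of your seven donors, and incubate without oxygen for 24 hours at 37°C. At each sugar concentration, fit SCFA ~ bead size + bead mass + (1 | donor), so that donor variation does not bury a small effect. Check that more mass and smaller diameter both increase production. Alkali from glass could do the same, so record pH in sterile and inoculated tubes and include another bead material.

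Finally, estimate surface area as 6 × mass / (density × diameter), and compare the bead and bran size gaps at similar areas. The gap at 500 mg of beads cannot be deducted directly from that at 20 mg of bran. Even a matched subtraction is rough, given differences in carbon supply, shape and surface chemistry.

Laboratories disagree about this effect and its mechanism is unsettled, so rely on your own measurement. The matching and leaching checks are sensible but unvalidated.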